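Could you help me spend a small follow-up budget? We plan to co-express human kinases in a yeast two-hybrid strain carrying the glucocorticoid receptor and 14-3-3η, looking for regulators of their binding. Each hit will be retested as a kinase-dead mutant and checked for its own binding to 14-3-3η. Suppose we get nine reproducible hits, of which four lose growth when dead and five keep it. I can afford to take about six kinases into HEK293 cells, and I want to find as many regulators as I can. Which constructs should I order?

The five hits that still grow when dead are the ones to notice, because a tight budget makes it tempting to cross them off. Their growth tells you only that the yeast reporter can manage without normal kinase activity. Dead PAK5 supports two-hybrid growth for estrogen receptor α and 14-3-3β, yet on overexpression in HEK293 cells, only active PAK5 raises the receptor's phosphorylation and its pull-down by 14-3-3β. The kinase probably holds the two proteins together in yeast, hiding any contribution from catalysis. How far this extends to other pairs, including yours, isn't established.

I would allocate the work as follows.

1. Give first place to hits that need activity in yeast and do not detectably bind 14-3-3η. They are the easiest to interpret, though they too need confirming in mammalian cells.
2. Record all five hits that grow when dead as undetermined, and use spare places on them. If all four of the others go forward, you have room for two.
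3. Order a wild-type and a dead construct for every kinase you take.
4. Express the glucocorticoid receptor in HEK293 cells with active kinase, dead kinase or no added kinase, matching the levels of the two kinase forms.
5. Immunoprecipitate the receptor, and divide its phosphoprotein stain signal by its total protein stain signal in each condition.
6. Separately, compare how much receptor immobilized recombinant 14-3-3η pulls down from each lysate.

This is a workable way to sort the hits. More phosphorylation and binding with the active form makes a kinase a candidate regulator, although it does not prove direct phosphorylation. For a hit from the group of five, extra binding with the active form means that the yeast control missed an effect of activity.

Order six matched pairs, and keep the three remaining hits on the list as undetermined for your next round.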